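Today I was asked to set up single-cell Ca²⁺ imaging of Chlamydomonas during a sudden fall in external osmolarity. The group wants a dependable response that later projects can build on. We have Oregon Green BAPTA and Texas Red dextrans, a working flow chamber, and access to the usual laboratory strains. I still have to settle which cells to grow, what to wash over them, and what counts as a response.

The strain matters most. My instinct is that wall-less cells would swell freely and signal best, but they can be unresponsive to dilution while outperforming walled cells under salt. I will grow a walled wild type and, since that distinction is only lightly tested, compare any mutant directly against it. Gentle dilution is unlikely to work, so I will flush rapidly with 50 µM CaCl₂ in deionized water. The spikes are small, so my criterion will be a green/red ratio more than 3% over baseline for two frames running, checked against unstimulated recordings.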